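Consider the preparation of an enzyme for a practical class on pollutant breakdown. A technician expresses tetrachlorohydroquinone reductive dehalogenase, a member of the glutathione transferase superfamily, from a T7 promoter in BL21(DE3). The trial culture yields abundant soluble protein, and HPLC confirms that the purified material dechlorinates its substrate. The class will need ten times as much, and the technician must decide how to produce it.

A decision based on the name "reductive dehalogenase" would send this gene for needless recloning. Switching to trc in DH5α, with added B12 uptake genes, can help enzymes that must acquire cobalamin and iron-sulfur clusters. This enzyme belongs to the glutathione transferases and contains neither. Its reducing power comes from glutathione supplied in the assay, so there is no cofactor insertion for the host to get wrong. The technician should enlarge the BL21(DE3) culture, purify as before, and confirm that specific activity matches that of the trial batch.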